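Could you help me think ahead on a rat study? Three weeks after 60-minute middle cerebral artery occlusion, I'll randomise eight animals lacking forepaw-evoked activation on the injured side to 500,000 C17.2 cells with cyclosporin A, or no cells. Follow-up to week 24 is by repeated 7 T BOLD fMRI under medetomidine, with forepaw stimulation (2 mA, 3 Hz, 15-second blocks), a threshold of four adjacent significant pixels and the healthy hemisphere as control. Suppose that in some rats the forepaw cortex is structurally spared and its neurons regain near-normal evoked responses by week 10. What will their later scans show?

Your scans will detect recovered neurons only if the local vessels respond to them, so the main concern is lasting neurovascular uncoupling. Stroke can blunt vascular reactivity, especially in the first days to weeks and within or beside the infarct. To hide these rats through week 24, though, it would have to hold near-normal activity below threshold for another 14 weeks, in structurally spared cortex that was reperfused after an hour. A somewhat smaller response is plausible, but persistent silence is unlikely.

The treatment could also affect the signal. Cyclosporin A can raise blood pressure and alter vascular tone, but it acts systemically, so suppression strong enough to abolish BOLD should show in the healthy hemisphere too. C17.2 cells are immortalised and can overgrow, while injection-track blood or any iron label can cause local signal loss at 7 T. These would need to reach the forepaw cortex, and should be visible on your anatomical and raw functional images.

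Medetomidine constricts vessels and slows the heart, but it preserves forepaw BOLD responses and suits repeated sessions. Your 2 mA, 3 Hz blocks are appropriate under it, and a near-normal response should comfortably exceed four adjacent pixels. Poor sedation or physiology would affect both sides, while a misplaced paw electrode might spoil one session but hardly the whole series.

I would expect these rats to show renewed activation in the usual forepaw cortex on the injured side, at about week 10 or the next scan, persisting to week 24. It may initially be smaller or weaker than on the healthy side, but they should not appear permanently unresponsive. Somatosensory evoked potentials would be a useful confirmation. Such recovery can also occur spontaneously, and if only the grafted rats receive cyclosporin, any group difference belongs to the combined treatment.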